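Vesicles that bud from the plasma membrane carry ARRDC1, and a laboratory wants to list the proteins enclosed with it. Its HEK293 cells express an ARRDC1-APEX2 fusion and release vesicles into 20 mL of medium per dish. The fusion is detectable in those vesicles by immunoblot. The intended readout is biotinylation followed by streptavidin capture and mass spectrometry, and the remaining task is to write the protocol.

The protocol follows from how the signal arises. APEX2 uses peroxide to turn biotin-phenol into short-lived radicals that tag nearby proteins. A streptavidin smear therefore records what happened during the peroxide pulse, whereas a fusion band shows only that enzyme is present.

In a dish, that pulse finds vesicles scattered through a large volume. Cells label, yet vesicles can stay blank. Dilution is the proposed explanation, though cells and medium might also consume peroxide or quench radicals.

Since quenching ends the tagging, subsequent concentration merely gathers unlabelled vesicles. It follows that their surroundings must change before the pulse.

Accordingly, withdraw the untreated medium and clear it at 300 × g for 10 minutes and 2,000 × g for 20 minutes. Reduce its volume tenfold by ultrafiltration and pellet with polymer. Expose the undisturbed, unlysed pellet to 500 µM biotin-phenol for 30 minutes, followed by 1 mM H2O2 for one minute. Quench, wash and only then lyse.

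No minimum vesicle concentration is established, so judge each preparation against a matching pellet without peroxide.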